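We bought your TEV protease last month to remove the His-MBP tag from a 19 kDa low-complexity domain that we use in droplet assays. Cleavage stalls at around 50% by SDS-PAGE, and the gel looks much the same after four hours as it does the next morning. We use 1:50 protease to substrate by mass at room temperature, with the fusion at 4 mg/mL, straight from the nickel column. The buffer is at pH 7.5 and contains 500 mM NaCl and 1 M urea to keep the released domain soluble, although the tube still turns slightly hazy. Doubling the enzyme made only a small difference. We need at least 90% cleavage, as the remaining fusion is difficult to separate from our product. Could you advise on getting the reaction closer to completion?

The haze and poor response to extra enzyme suggest that uncut fusion is becoming trapped in condensates or aggregates. We recommend diluting to 0.5 to 1 mg/mL and spinning before adding protease.

Leached nickel and oxidation can also inactivate TEV, so first desalt into your buffer with 1 mM DTT and 0.5 mM EDTA. Use 1:20 protease overnight at room temperature, comparing 1 and 2 M urea, each at 150 and 500 mM NaCl. Salt slows TEV and makes some low-complexity domains condense.

To confirm the cause, spin a stalled reaction and run both fractions on a gel. Fusion in the pellet indicates trapping.

If cleavage remains below 90%, nickel resin in 6 M urea, without EDTA, DTT or imidazole, should capture the fusion while your product flows through.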